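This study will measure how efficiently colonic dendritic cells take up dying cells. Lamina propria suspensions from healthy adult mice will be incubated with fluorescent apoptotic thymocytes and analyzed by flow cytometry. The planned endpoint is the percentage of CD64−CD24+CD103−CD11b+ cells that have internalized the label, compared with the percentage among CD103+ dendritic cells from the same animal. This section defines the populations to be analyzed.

Uptake will be scored after subdividing the CD103−CD11b+ gate by CD14 and CD26. Nearly a third of it is typically CD14+, mixing dendritic cells with highly phagocytic macrophages that CD64, F4/80, CD88 and CX3CR1 all miss. Retaining those macrophages would exaggerate uptake, whereas rejecting every CD14+ event would omit true dendritic cells. The endpoint will therefore cover CD14−CD26+ and CD14+CD26+ cells, with CD14+CD26− macrophages reported separately. Because only one laboratory has characterized these subsets, we will inspect sorted cells for dendritic versus vacuolated morphology.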